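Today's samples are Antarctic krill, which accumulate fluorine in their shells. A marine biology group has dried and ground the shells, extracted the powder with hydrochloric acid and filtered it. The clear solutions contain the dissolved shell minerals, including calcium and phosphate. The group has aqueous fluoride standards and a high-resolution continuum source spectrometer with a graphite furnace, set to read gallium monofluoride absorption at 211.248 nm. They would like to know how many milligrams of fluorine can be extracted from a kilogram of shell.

Your most important choice is the vaporization temperature. Shell minerals seem to call for fierce heat, but GaF already forms efficiently at 1200–1300 °C. Calcium that is harmless there can cost about a fifth of your recovery at 1600 °C, probably because it atomizes and captures fluorine as CaF. Phosphate adds overlapping absorption, which also grows with heat. Aqueous standards correct neither error.

Begin with a zirconium-coated platform. Pretreat palladium–zirconium modifier, containing 5 µg palladium, and 30 µg gallium at 1100 °C. After cooling, inject 6 µL of extract, another 30 µg gallium and 20 µg sodium acetate. Pyrolyze near 500 °C, since fluorine escapes above 700 °C.

Now scan vaporization from 1000 to 1600 °C with a standard and a shell extract. The signal should climb steeply and then fall slowly. Settle just above the maximum, usually at 1300 °C. The error sizes rest on limited evidence, so check recovery with and without calcium and phosphate at your own levels.

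Look at the spectra. A gallium line near 211.20 nm confirms the necessary excess, while dense structure suggests phosphate. Least-squares correction of that structure needs a phosphate reference free of fluorine.

Dilute toward 0.1 mg/L fluoride, which also eases suppression by the acid. Gallium salt can contribute a blank near 0.03 mg/L, so you cannot dilute indefinitely. Repeat blanks to catch carryover.

Unless you have diluted many thousandfold, add 0.1 mg/L fluoride to a second portion at equal dilution, staying below roughly 0.4 mg/L. From integrated absorbances, calculate c = c_added × (A_sample − A_blank)/(A_spiked − A_sample). This corrects sensitivity but leaves overlap, so dilute further if phosphate structure remains. Multiply by the dilution factor and extract volume, and divide by shell mass.

Finally, check an identically prepared extract with a fluoride electrode. Expect agreement only if the extracted fluorine is fluoride.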